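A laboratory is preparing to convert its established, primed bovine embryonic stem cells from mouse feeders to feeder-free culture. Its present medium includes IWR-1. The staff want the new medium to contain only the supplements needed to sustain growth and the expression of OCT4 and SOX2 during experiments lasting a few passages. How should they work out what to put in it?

**1. Can the staff take their list of essential supplements from the feeder protocol?**

No, because a requirement can change with the culture environment. On mouse feeders, removing IWR-1 leads to loss of OCT4 and SOX2 within four to five passages. On vitronectin with FGF2 and Activin A, the cells can go that long without it while growing and keeping both markers. The inhibitor probably opposes WNT from the feeders, although the substrate, added Activin A or adaptation might account for the difference. Laboratories do not all get the same result, so the staff should test their own cells.

**2. How should they set up the test?**

They should first reproduce a complete working system, so that a failed transfer is not mistaken for a need for the inhibitor. That means adapting the cells to vitronectin in N2B27 with 20 ng/mL each of FGF2 and Activin A, 1% low-fatty-acid bovine serum albumin and 2.5 µM IWR-1.

Next they should divide the cells four ways. One culture keeps IWR-1, one goes without, and two more repeat those treatments with the WNT activator CHIR99021 at 3 µM. All four run for four to five passages, with growth recorded and both markers stained.

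**3. How do the readings determine the recipe?**

The cultures given CHIR99021 serve as controls and should lose the markers only when IWR-1 is missing. Where simple withdrawal does no harm, that pattern confirms responsive cells and an effective inhibitor.

The other two cultures show whether IWR-1 is needed for this line, medium and duration. Dropping it for good would also require verifying long-term stability, karyotype and differentiation capacity, and it still belongs in derivation, feeder culture and medium with 3 µM CHIR99021. For their short experiments, the staff should retain it if withdrawal reduces growth or either marker, and leave it out if the two cultures match.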